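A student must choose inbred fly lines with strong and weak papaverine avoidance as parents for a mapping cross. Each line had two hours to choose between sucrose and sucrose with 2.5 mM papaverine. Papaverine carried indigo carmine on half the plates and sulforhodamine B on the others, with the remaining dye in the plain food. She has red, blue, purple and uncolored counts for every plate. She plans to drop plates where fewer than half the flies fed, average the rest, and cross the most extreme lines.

A quick ranking could select the wrong parents, because it may make tolerant lines look averse and discard plates on which they fed well.

**Question 1. Which plates could distort the ranking, and why?**

The plates with papaverine in blue are suspect. Papaverine can reduce the visibility of indigo carmine as time passes, turning blue flies into apparent nonfeeders and purple flies into apparent red ones. Lines that eat the most papaverine have the most signal to lose. As a matter of arithmetic, losing blue in half the flies that ate it could more than double a mild avoidance score. Averaging with the opposite pairing removes only half of that error.

**Question 2. Can she correct those counts?**

She cannot. Relabeling uncolored flies as blue would include any that really fasted and miss the mixed feeders hidden among the red ones. The effect has been described only qualitatively, so no correction factor is available. Those plates give a likely overestimate of avoidance and a lower bound on feeding.

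**Question 3. How should she choose the parents?**

She should keep only plates with papaverine in red. For each, she reports participation as colored flies over total flies and requires at least 50%. She then ranks lines by (red − blue)/(red + blue + purple), with the most negative being the strongest avoiders.

Lines left with too few plates need retesting, always with 0.5 mg/mL sulforhodamine B in the papaverine food and 0.25 mg/mL indigo carmine in plain sucrose, in alternating positions. Candidate parents also need red-versus-blue sucrose plates, or she risks mapping dye preference.

To check the labels, she compares each dye with and without 2.5 mM papaverine, both fresh and after the whole storage and feeding period. She also dissects flies given each dyed food alone, reading faint guts against those food samples because low intake looks similar.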